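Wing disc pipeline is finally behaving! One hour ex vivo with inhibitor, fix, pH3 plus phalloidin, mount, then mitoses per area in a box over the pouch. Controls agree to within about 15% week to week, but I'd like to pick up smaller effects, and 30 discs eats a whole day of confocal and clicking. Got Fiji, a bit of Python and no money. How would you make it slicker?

I'd automate the counting first, then cut the imaging down. Write a Fiji macro that opens each stack under a blinded name, lets you outline the pouch using the phalloidin folds, and does the rest: project, subtract background, blur by about 1 µm and run Find Maxima on pH3. Save counts, areas and overlays. Tune it on around ten discs you've already counted, including treated ones, then lock the settings. StarDist is a free fallback if touching nuclei cause trouble.

Spots that large need little resolution. Try 20x, 512 by 512 pixels, 1.5 to 2 µm steps and no averaging, with discs mounted in rows and positions queued if the stage allows. Widefield may do too, if its counts agree. Exclude peripodial cells where you can.

For smaller effects, spend the saved time on more independent days, each with its own vehicle control, and include day as a block in the analysis. That removes shared weekly drift. Count the whole pouch, since 50 mitoses carry about 14% counting noise and 100 about 10%. Splitting each larva's two discs between drug and vehicle can help further, as can tight staging.

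Use a consistent coverslip spacer, because variable squashing changes your area. Plot pouch area by treatment too, in case the inhibitor itself relaxes the tissue.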